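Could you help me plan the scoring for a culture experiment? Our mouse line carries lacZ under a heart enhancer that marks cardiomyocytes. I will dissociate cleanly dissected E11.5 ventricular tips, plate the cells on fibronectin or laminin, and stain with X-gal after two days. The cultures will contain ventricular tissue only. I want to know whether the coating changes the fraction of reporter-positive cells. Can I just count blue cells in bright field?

Yes, direct counting suits this experiment. Extra checking is needed when someone uses a heart annotation to conclude that the embryonic liver is inactive. Some such enhancers label liver cells too, at least by expert assessment of individual embryos that hasn't been quantified. In that setting I would ask for deliberate liver scoring and a few controlled sections. Your wells contain only ventricular tissue, so liver cells cannot contribute to the count.

1. Split each cell preparation between the two coatings at equal density, so that differences between dissections affect both alike.
2. Fix and stain all wells together for the same time. Include nontransgenic ventricular cells to show the background.
3. Add a nuclear counterstain, code the wells and photograph fields at preset positions.
4. Divide blue cells by total cells for each well, using one threshold for blue throughout.
5. Repeat with independent preparations, treating each preparation as one biological replicate.

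Go ahead with your bright-field counts, and compare the paired fractions between fibronectin and laminin.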